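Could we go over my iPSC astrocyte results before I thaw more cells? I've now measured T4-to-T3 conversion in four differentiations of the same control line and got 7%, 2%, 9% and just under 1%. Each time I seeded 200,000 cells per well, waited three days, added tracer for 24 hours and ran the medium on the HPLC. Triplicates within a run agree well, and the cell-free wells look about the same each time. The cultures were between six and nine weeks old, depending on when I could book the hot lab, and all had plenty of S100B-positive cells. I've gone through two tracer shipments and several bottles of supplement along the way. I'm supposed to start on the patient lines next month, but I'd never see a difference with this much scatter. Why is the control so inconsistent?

My best bet is that the cultures differed in maturity. Between six and nine weeks, iPSC astrocytes can change considerably, and separate differentiations progress at different rates. S100B appears early, so it doesn't establish comparable DIO2 expression. Your tight triplicates point to something shared by each run.

Supplement is the next suspect. Albumin changes free T4, selenium supports D2 synthesis, and the T3 in standard B-27 can induce D3, which destroys your product. Reserve one lot, freeze single-use aliquots, and switch to defined, thyroid-hormone-free medium 48 hours before labeling, with 0.1% BSA and about 50 nM selenite.

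Cell number could contribute, since equal seeding doesn't guarantee equal density three days later, so normalize to protein or DNA at harvest. Tracer breakdown is less likely given your steady blanks, but equal counts from different shipments can contain different amounts of T4. Fix total T4, say at 1 nM, using unlabeled hormone.

Before thawing, line up the four results against age, supplement bottle and tracer shipment. Four points won't prove anything, but if the two low runs were the youngest, you have a good lead. Reopen the chromatograms too. With outer-ring radioiodine labeling, D2 alone gives roughly equal iodide and T3 counts above blank. Little of either suggests low production, whereas reverse T3, T2 or excess iodide suggests competing metabolism.

Next, assay one differentiation at six and nine weeks with matched reagents, comparing two supplement lots if you can. Save sister wells for DIO2, DIO3, GFAP and AQP4 qPCR. Then bank cells at one stage and check that three differentiations agree at your chosen age, even if that delays the patient work. Book the hot lab first and count backward to the thaw.

For the patient comparison, differentiate and assay controls alongside patients, at least three times, and treat batch as a block in the analysis. Include the same frozen reference stock in every run. If scatter persists, freeze pellets and measure D2 in sonicates in one session.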